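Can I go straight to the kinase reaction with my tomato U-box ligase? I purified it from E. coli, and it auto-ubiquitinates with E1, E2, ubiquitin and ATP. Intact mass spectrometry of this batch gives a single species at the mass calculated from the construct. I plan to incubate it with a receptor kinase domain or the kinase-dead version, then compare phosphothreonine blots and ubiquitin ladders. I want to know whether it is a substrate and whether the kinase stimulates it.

Yes, go ahead. That design can mislead when the expression host has already put phosphate on serines or threonines, filling the target sites and perhaps activating the ligase. In that case you would need a phosphatase treatment to get a true baseline. However, each phosphate adds about 80 Da, and your batch is one species at its calculated mass. You already have the unmodified starting material, so pretreatment would only add handling.

Set up the active and kinase-dead reactions side by side for one hour at 30°C. A reasonable starting buffer is 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂, or whichever metal your kinase prefers. Normalize the ligase's phosphothreonine band to its tag band, and put equal amounts of ligase into the ubiquitination assays. Make sure the kinase is not picking up ubiquitin and contributing to the ladder.

A phospho-signal gained only with active kinase supports calling the ligase an in vitro substrate. You can read the ladder you already see as its basal activity.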